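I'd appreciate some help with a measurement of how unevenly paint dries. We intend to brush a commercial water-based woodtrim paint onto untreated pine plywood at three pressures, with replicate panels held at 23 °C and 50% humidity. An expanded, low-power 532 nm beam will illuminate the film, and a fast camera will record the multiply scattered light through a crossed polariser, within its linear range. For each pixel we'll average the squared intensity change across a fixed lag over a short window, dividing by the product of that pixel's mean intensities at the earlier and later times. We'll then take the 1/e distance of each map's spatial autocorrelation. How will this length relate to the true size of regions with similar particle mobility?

Each speckle arises from interference among many light paths through the paint, and it fluctuates as the particles along those paths move. Your mean squared intensity change therefore measures how much the pattern decorrelates over the lag, multiplied by the square of the local brightness.

That raises the question of whether wood grain or brush marks could appear as mobility domains simply by being lighter or darker. A patch twice as bright gives four times the squared change, but also four times the product of mean intensities, so the factor cancels. With a linear camera, adequate signal and surface glare suppressed by the polariser, static brightness won't set your length. If grain or brush ridges make the paint dry at different rates, that is real unevenness which you want to capture.

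Your 1/e distance should therefore track the characteristic lateral size of regions with similar mobility, averaged through the depth that the light samples. It is a correlation length, so its conversion to a width depends on shape. For compact, roughly circular patches, it is about the radius. The resolution is set by the speckle size and the sideways spread of light in the film, roughly a tenth of a millimetre to a few tenths, so regions near that scale will look broadened. Exclude the narrow speckle-noise peak at zero separation when normalising the autocorrelation, and compare the resulting mobility correlation lengths across brush pressures using the same lag, window and drying times.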